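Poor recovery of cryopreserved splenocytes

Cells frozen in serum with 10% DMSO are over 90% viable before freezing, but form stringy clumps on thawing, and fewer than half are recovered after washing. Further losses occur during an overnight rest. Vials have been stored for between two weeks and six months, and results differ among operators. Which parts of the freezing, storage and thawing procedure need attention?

Thawing is the first thing to fix. Stringy clumps are DNA released by dying cells, which traps live cells and removes them during washing, and the variation among operators also points to handling.

- Thaw one or two vials at a time at 37°C until a sliver of ice remains. Immediately add warm medium with 10% serum, dropwise at first, to 10 mL over one to two minutes. Include DNase I at 50 to 100 µg/mL and avoid EDTA, which inhibits it. Spin at 300 g for 10 minutes, resuspend gently, and give any clumps another 10 minutes in DNase before straining.
- Freezing is the next suspect, especially if cells wait in DMSO while tubes are labelled. Use cold freezing medium and 10 to 20 million cells per mL, and start cooling within 10 minutes at about 1°C per minute in a freezing container at minus 80°C.
- Storage matters if vials remain at minus 80°C, where recovery declines over months. Transfer them to liquid nitrogen within one to three days and carry them on dry ice. Six months in nitrogen should make little difference.
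- Some overnight loss is expected, because damaged cells undergo delayed apoptosis. Rest at about 2 million per mL in complete medium with 50 µM 2-mercaptoethanol, and recount afterwards. Shorten the rest to one or two hours if the assay allows.

To locate the problem, have two operators thaw vials from one batch, each with and without DNase, counting total live cells before washing, after washing and the next morning. Losses during washing or between operators implicate thawing. Poor viability immediately for everyone suggests freezing or storage, and worse results in older vials suggest storage.

Recovery of 60 to 80% after washing is a reasonable target. If existing stocks remain poor, thaw twice the number needed, and check subset proportions against fresh cells because losses can be selective.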